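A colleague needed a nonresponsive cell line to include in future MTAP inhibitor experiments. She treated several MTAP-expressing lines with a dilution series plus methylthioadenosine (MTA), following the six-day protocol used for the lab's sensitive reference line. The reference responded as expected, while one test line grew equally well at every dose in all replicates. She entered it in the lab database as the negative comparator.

That entry should read "unresolved." A line unaffected at six days can reach a nanomolar IC50 by day 12, possibly because it initially compensates by raising MTAP. A fast reference cannot validate the duration for other cells. She should treat for at least 12 days with 0, 10 and 20 µM MTA, renewing everything every 48 hours and replating to sustain growth. Every four days, she should compare viable counts with matching MTA-only controls, continuing if the IC50 keeps falling. Only a line that remains flat throughout qualifies as her comparator.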